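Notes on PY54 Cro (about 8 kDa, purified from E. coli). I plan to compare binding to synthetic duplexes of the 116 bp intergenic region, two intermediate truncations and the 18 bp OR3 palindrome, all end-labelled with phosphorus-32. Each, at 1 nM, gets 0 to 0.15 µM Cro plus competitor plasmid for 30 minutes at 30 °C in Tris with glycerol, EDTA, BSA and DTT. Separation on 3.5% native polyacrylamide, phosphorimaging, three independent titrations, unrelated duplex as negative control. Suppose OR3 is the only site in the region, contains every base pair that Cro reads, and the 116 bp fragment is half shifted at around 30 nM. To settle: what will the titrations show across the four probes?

My first thought is that one shared site should give four matching curves. But if I ended up wrongly concluding that OR3 is insufficient for binding, what would the controls have missed? The long fragment proves that Cro is active and the unrelated duplex tests specificity. Neither shows that the 18-mer is a sound binding substrate.

I first wonder whether it stays double-stranded. Each strand of a palindrome can fold into a hairpin, which needs no partner and so wins at low concentration. Here I have 1 nM DNA, at 30 °C, with no added salt or magnesium listed. Those conditions make an 18 bp duplex marginal, especially if it is AT-rich. A hairpin still carries the label and runs as free probe, but lacks the two half-sites that a Cro dimer needs. Longer probes are held in register by their flanks.

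Even an intact duplex has its site running almost to the ends. Containing every base pair that Cro reads does not guarantee the neighbouring phosphates that steady the complex, and the ends fray. A loose 3.5% gel also does little to preserve a short-lived complex. Losing just fivefold in affinity, roughly 1 kcal/mol, would move the midpoint to my highest concentration. Together, these effects could easily cost that much.

I therefore expect the 116 bp probe and both truncations, provided they keep flanks around OR3, to give one complex, half shifted near 30 nM and roughly 80% or more shifted at 150 nM. The bare 18-mer will probably shift weakly or not at all, and the unrelated duplex should stay free. That would not imply a second site. I would add OR3 embedded in about 10 bp of unrelated, non-palindromic sequence on each side, check annealing on a higher-percentage gel, and expect that probe to restore binding.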